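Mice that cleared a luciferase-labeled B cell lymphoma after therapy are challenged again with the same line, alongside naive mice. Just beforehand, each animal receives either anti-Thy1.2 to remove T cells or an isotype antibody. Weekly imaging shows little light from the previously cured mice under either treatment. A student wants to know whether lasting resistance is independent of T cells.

The light comes from surviving tumor cells, so it reflects everything that kills them, including any injected antibody that acts on them directly.

**1. Why might the signal stay low even if T cells normally protect?**

Tumors can express markers outside their lineage. If this lymphoma carries Thy1.2, the antibody could remove memory T cells and suppress the challenge together. Neither the isotype arm nor proof of T cell loss separates those effects, so the role of T cells is still undetermined.

**2. What should the student examine first?**

The student should stain the rechallenge stock with the injected clone, including viability dye, Fc block, an isotype stain and splenocytes as a positive control. Tumor from untreated mice needs staining too, with host lymphocytes excluded. Slower growth in naive mice given anti-Thy1.2 rather than isotype would reveal an effect unrelated to memory.

**3. What follows a positive stain?**

Transfer negatively selected T cells from cured or naive donors into fresh recipients, then challenge without antibody. Once validated, this tests sufficiency. Testing necessity requires comparing immune cell transfers with and without T cells.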